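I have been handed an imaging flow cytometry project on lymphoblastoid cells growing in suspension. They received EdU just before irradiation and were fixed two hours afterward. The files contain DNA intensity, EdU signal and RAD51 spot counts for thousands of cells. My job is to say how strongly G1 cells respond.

My 2N, EdU-negative gate will also collect daughters of cells irradiated in G2 or mitosis. They inherit damage without taking up label, so acquiring more events cannot help. I need new flasks, sham and irradiated, each with vehicle or nocodazole from an hour before exposure until fixation. I will start at 50 ng/mL, verify arrest and compare sham-subtracted spot counts in that gate. Signal surviving the block supports a G1 response. Signal that disappears probably arrived through division, as long as drug-treated S/G2 cells still form spots.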